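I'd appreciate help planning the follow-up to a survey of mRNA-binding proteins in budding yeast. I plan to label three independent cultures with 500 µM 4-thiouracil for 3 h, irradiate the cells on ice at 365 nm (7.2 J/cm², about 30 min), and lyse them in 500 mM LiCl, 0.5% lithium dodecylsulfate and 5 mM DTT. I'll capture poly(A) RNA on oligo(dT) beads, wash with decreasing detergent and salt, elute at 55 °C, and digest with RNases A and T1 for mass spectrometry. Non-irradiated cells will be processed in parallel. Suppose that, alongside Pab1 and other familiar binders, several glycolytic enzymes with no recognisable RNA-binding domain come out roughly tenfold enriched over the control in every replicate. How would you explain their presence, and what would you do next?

Let's follow one enzyme molecule from the cell to the spectrometer. Thiouracil enters all newly made RNA, and 365 nm light links it to protein in essentially direct contact. An enzyme could instead react with a free thionucleotide, but that adduct has no poly(A) tail and washes away. Dodecylsulfate, salt and DTT then strip off most noncovalent partners. Glycolytic enzymes are abundant enough for traces to stick to the beads anyway, but those traces should also appear without irradiation. Light-induced aggregation would have to raise that carryover tenfold, which is unlikely with cold cells, a wavelength proteins barely absorb, and denaturing lysis.

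The next branch is which RNA carries the enzyme. Oligo(dT) retains some rRNA and other noncoding RNA, and the RNase digestion erases the carrier's identity. Since rRNA commonly remains an appreciable part of these eluates, this could matter for an individual hit, although it would still represent RNA contact.

Finally, nearly all uncrosslinked enzyme is left in the supernatant, so your ratio compares a small captured fraction with an even smaller background. For a protein present at roughly a million copies per cell, one molecule in a thousand touching RNA could give a convincing signal. Tenfold enrichment therefore says little about occupancy or function.

I would read these enzymes as making direct RNA contacts in vivo, probably including mRNA, perhaps through cofactor pockets or basic surfaces. Next, purify two or three endogenously tagged enzymes stringently, with and without irradiation, end-label the attached RNA, and look for a smear that collapses towards the protein's size with increasing RNase. Compare eluate with input abundance, and use CLIP with a size-matched input to identify the RNAs. Then map the crosslinked peptides and seek mutants that lose binding but retain catalysis, which would let you test whether the contact has a function.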